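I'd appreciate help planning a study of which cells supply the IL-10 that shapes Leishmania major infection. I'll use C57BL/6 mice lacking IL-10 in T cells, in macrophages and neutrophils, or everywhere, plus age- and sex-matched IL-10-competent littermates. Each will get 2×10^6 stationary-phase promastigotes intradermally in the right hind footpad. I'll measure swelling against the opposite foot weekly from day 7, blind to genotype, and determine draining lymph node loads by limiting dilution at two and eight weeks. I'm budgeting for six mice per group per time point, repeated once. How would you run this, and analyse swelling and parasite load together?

Footpad swelling mostly reflects inflammation, while limiting dilution counts viable parasites. IL-10 restrains both inflammation and parasite killing, so losing it can give larger lesions with fewer parasites, and the two readouts need to be kept distinct.

The opposite foot does not control for needle injury, which IL-10 deficiency could conceivably amplify. However, swelling from a small sterile injection subsides within roughly a day or two, whereas two million promastigotes provide a sustained stimulus. A difference at day 7 can reasonably be read as a response to infection.

Compare each line with its own co-housed littermates, balance sexes, and infect all genotypes from one parasite preparation per experiment. Measure both feet at baseline and keep the same blinded operator and calipers. Allocate mice to the two-week and eight-week harvests in advance. Use young adults and monitor for colitis in the global and T cell knockouts. Six per group, repeated once, gives twelve per time point, which is reasonable for large effects.

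Analyse swelling with a mixed model containing genotype, week, their interaction and experiment, with mouse as a random effect. Analyse log10 parasites per node by genotype, harvest time and their interaction, blocking by experiment and correcting the planned comparisons. Then plot each mouse's final swelling against its load. Whichever conditional knockout reproduces the global knockout identifies the main relevant source, while partial effects in both suggest shared contributions.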